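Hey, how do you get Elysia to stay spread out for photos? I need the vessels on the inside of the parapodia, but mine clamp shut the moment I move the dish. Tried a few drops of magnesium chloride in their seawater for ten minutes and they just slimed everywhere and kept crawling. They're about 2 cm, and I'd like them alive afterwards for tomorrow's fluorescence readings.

Your best bet is to let them open on their own in a dish you never move, especially as anaesthetic could affect tomorrow's readings. A few drops of magnesium chloride was probably enough to irritate them but far too little to relax them.

Put one slug in a shallow dish already under the camera, with about a centimetre of seawater at tank temperature, and leave it for 15 to 30 minutes. Many Elysia spread in dim to moderate light and close in bright light, so keep the lamp low, prefocus, and shoot remotely with diffused flash.

For any that won't cooperate, use a proper dose, trying one animal first:

1. Dissolve about 75 g of magnesium chloride hexahydrate per litre of distilled water, which roughly matches full-strength seawater. Making it up in seawater leaves it too salty. Dilute it proportionally for brackish animals.
2. Bring it to tank temperature and add it gradually over 10 to 15 minutes, until you have one part solution to three parts seawater. Work up to half and half if the slug keeps crawling.
3. Wait until it ignores a gentle touch, often another 10 to 20 minutes.
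4. Lift off the mucus and ease the parapodia open with a soft wet brush. If they curl back, hold them with a coverslip supported on dabs of petroleum jelly.
5. Photograph it submerged, with light from a low angle to bring out the raised vessels. Include the pericardium and a scale.
6. Return it to clean, aerated seawater, aiming for under 45 minutes of total exposure, and change the water once. It should be crawling within an hour or two.

If magnesium still makes them slime, try gently confining an already open slug under a slide on spacers.

If tomorrow's readings are chlorophyll fluorescence, keep them in their usual light cycle, dark-adapt as normal and include a few untreated animals for comparison. Better still, if the photos can wait, anaesthetise after the readings.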